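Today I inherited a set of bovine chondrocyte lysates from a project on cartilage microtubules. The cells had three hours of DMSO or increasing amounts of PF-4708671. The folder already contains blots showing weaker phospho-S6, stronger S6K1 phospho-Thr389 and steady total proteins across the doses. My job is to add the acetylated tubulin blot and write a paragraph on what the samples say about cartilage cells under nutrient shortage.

The stronger Thr389 band is what matters here. Nutrient shortage would have weakened it. The drug evidently worked, since phospho-S6 dropped, but it produced an inactive, hyperphosphorylated kinase. I cannot describe these cells as a model of starvation.

Nor does steady total S6K1 guarantee that its other functions survive. The proposed supporter of tubulin acetylation is the dephosphorylated, cytoplasmic form, which these cells should have less of. I am therefore writing down "decreases with dose" before I load anything. Cattle cartilage is a long way from the one prostate line behind that expectation, so I won't guess a size.

I will blot acetylated and total α-tubulin, take their quotient in each lane, and scale it so that DMSO equals one. Then I need fresh cultures for a 10 µM time course with paired vehicle, real nutrient withdrawal, and S6K1 knockdown with re-expression, bearing S6K2 compensation in mind. All get the full antibody panel. Withdrawal should raise acetylation, and knockdown should lower it.

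My paragraph will leave the mechanism open, since activity and phosphorylation changed together.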